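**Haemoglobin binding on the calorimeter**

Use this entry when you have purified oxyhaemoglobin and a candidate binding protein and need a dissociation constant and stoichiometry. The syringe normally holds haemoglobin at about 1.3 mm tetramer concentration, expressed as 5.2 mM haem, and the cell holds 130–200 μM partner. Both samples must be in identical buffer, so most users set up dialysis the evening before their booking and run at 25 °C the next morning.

Include fresh 1 mM β-mercaptoethanol in the dialysis buffer for both proteins. Without it, millimolar oxyhaemoglobin can give a false negative after one night at 4 °C, probably through oxidative damage.

1. Add 70 μL of neat β-mercaptoethanol per litre of PBS before cold dialysis begins, because later addition may not restore binding.
2. Make all dilutions with dialysate to avoid mixing heats.
3. Inject 2 μL at a time and subtract a full haemoglobin-into-dialysate series, because tetramer dissociation has its own signal.
4. For disulphide-dependent partners, skip dialysis and reductant. Gel-filter both proteins into matching buffer and immediately run 600–800 μM partner into 20–40 μM haemoglobin, with a partner-into-buffer blank. This avoids storing concentrated haemoglobin.
5. Repeat any flat run from unprotected overnight samples with fresh, protected material. A normal spectrum says nothing about side chains.
6. If it stays flat, try another temperature and then a pull-down, since binding can yield little heat.

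This precaution has not been widely tested. You can check it by offering a known binder both protected and unprotected haemoglobin.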